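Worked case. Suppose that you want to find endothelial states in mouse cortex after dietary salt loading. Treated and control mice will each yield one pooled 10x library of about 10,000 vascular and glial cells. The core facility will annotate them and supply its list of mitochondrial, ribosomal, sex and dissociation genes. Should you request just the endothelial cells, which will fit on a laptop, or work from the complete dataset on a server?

Begin by noting that treatment and preparation divide the cells along exactly the same line. Within any one population, a difference introduced at the bench then looks just like a difference arising in the animal. A clue lies in its reach, because a preparation artifact tends to ignore cell identity.

With endothelium alone, a gene inflated throughout the treated library would appear to mark salt-responsive vessels. You would never see that it had risen equally in microglia and astrocytes. Choose the complete dataset.

Experience with mouse libraries singles out Cmss1 and Cdk8, two protein-coding genes that can behave this way and distort subclusters. Append them, with Gm42418 and Malat1, to the facility's list, checking the symbols against your annotation. Next, compare libraries within every major cell type, marking genes whose absolute log2 fold change exceeds 1 in a consistent direction. Add the miscellaneous ones to the list, and spare any recognisable program, since diet can act on many cell types.

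Now subset the endothelium. Find 3,000 variable features, remove the listed genes without deleting their counts, and take the first 2,000 into scaling and PCA. Compare with a run lacking the exclusions, and follow up states that keep coherent markers in both.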